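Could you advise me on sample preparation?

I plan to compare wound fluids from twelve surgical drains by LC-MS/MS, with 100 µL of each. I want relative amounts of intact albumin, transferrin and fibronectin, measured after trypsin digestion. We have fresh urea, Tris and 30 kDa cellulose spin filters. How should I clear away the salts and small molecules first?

Your job involves splitting a sample and analysing just one side, which misleads whenever some of the target follows the other. That happens when people profile wound fluid's own peptides. Filtering in urea alone recovers them poorly, probably because they cling to retained proteins or the membrane, and the fluid looks peptide-poor.

For that error to arise, the target must be something you need to pass through the filter. Yours are all larger than 60 kDa, and holding such proteins above the membrane is the basis of standard filter-aided digestion.

Use that method as usual. Load equal protein amounts in 8 M urea, reduce and alkylate, and wash with urea. Exchange into 50 mM ammonium bicarbonate, digest overnight with trypsin, and spin out the digest for analysis.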